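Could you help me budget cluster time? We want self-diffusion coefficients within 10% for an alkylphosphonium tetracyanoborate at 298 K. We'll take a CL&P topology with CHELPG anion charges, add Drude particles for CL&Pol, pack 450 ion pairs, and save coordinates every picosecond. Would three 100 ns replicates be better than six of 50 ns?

Every replicate will inherit the same charges, including some on atoms that an exterior potential fit can hardly see. Such charges can be badly chosen without spoiling the fit, and letting the liquid polarize probably turns that hidden error into a large one. Repetition can't average it away.

In your anion, the doubtful values belong to boron and carbon. Whatever the exact cause, CHELPG makes these anions clump under CL&Pol and slows both ions about four- to sevenfold, however well CL&P behaves. Either schedule would spend your allocation on the wrong number, and a pilot would exaggerate the run length needed.

So put a rebuild first on the calendar. Obtain atomic dipole moment corrected Hirshfeld (ADCH) charges in Multiwfn, symmetrize them to a total of −1, and insert them before creating the Drudes. These recover experimental behaviour provided that you scale only the cation–anion Lennard-Jones well depths. Run one pilot, checking density, diffusion and anion–anion contacts. If its mean squared displacements become linear well within 50 ns, take the six shorter replicates. Otherwise, give the ADCH model the longer runs.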